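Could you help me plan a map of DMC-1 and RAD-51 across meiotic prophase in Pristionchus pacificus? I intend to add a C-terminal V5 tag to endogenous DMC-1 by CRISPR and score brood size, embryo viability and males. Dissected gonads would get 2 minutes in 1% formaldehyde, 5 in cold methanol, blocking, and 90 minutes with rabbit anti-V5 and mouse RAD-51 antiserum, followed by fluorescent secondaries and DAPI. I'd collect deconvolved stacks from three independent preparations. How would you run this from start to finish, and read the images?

I recognise this light fixation as a Caenorhabditis elegans method, which relies on a thin, extrudable gonad, accessible chromatin-bound proteins and nuclei ordered by meiotic stage. P. pacificus shares those properties. Dissection bypasses the cuticle and methanol completes fixation, so I see little reason to expect poor penetration or substantial loss of foci.

I also wonder whether the tag could disturb DMC-1 filaments. V5 is small, and a serious defect should cause missegregation, producing dead embryos and extra males. Normal scores in tagged homozygotes would make a badly distorted map unlikely.

I would insert V5 with a short linker just before the stop codon, sequence the locus, outcross, and compare homozygous broods with the parental strain. I would then dissect age-matched young adults in buffer, fix for the planned 2 minutes, freeze-crack on adhesive slides and transfer to cold methanol for 5 minutes. After washing in PBS with Tween and blocking, I would apply both primaries for 90 minutes, wash, add cross-adsorbed anti-rabbit and anti-mouse secondaries, wash again and mount with DAPI. Untagged worms would establish V5 background, while single-primary slides would check channel crossover. Premeiotic nuclei should show little RAD-51.

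For each preparation, I would collect overlapping stacks at about 0.2 micrometre spacing from the distal tip through diakinesis, keeping exposures constant, then deconvolve and register the channels. I would stage nuclei by their DAPI morphology and position in this species, and score foci, longer stretches and three-dimensional overlap per nucleus.

I would go ahead with this plan, plotting each protein's appearance, peak and disappearance along the gonad. I expect chromosomal signal to emerge in early prophase and largely clear by late prophase. Offset peaks would suggest sequential roles, and adjacent foci would suggest shared repair sites. The two patterns need not coincide, and counts reflect intermediates present at fixation rather than total breaks.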